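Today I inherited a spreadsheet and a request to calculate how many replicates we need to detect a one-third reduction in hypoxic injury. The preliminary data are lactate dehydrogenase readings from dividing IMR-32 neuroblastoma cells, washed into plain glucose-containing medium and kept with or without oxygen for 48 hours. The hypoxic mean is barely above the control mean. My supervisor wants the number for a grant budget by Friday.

Ordinarily I would put this difference into a power calculation, but that would budget for detecting protection against almost no injury. Washing away serum may have spared these cells by cutting their ATP spending on translation. I need fresh data with 10% serum in the deoxygenated medium, where cycloheximide should protect. Only one line supports this, and some non-neuronal tumour lines show the reverse, so I will pilot both media against normoxia at 24, 48 and 72 hours. Then I will calculate replicates from the variance and one-third of a clear injury signal.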